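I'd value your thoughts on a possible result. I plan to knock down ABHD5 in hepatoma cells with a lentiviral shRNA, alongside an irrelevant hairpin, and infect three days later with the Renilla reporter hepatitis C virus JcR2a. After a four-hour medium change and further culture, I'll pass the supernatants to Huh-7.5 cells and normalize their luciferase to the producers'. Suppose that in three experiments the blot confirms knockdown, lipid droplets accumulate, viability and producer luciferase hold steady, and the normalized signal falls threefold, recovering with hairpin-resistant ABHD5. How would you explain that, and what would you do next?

The two luciferase readings divide the viral life cycle. The producer signal reflects entry, translation and replication, while the recipient signal additionally requires the release of infectious particles. A threefold fall in the ratio with steady producers points to a late step, and recovery with resistant ABHD5 makes an off-target hairpin effect very unlikely.

One concern is that the luciferase insertion lengthens the genome and lowers viral yield, perhaps making assembly unusually sensitive to host changes. To overturn the interpretation, it would have to create a dependence on ABHD5 that unmodified virus lacks. The reporter uses the same structural proteins and droplet-associated assembly machinery as its Jc1 parent, and is present in every arm. It might alter the size of the effect, but is unlikely to create it.

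Another is carryover of inoculum or luciferase into the recipient assay. The medium change removes most input virus, and washing recipients before lysis removes most free enzyme. Any remainder should be similar between arms, so it would tend to shrink the difference.

The likeliest explanation is that ABHD5 supports assembly or release of infectious hepatitis C virus, with little effect on entry or replication. ABHD5 activates triglyceride breakdown, and the accumulating droplets fit a failure to mobilise stored lipid for lipoprotein-like viral particles, although that causal link remains to be tested.

The next experiment is to titrate infectivity in freeze-thawed producer cells and supernatants, while measuring released core or viral RNA. A fall in both infectious pools would indicate impaired assembly, whereas preserved or increased intracellular infectivity would indicate impaired release. Normal particle output with less infectivity would suggest altered particle quality, which density gradients could examine. Rescue with a lipolysis-defective ABHD5 variant, such as Q130P, would then probe the lipid mechanism, and a titration with reporter-free Jc1 would confirm the effect's size.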